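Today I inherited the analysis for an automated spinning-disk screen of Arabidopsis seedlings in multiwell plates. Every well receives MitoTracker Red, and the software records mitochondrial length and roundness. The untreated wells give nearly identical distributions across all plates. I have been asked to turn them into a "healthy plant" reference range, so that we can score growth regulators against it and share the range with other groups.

The untreated wells received dye as well, so nothing on these plates shows an unstained mitochondrion. That matters because MitoTracker Red can yield bigger, more drawn-out shapes in Arabidopsis than encoded markers do. Steady controls would hide this, and my range might classify another group's healthy mitochondria as fragmented.

I will build the range from dye-free wells of a stable matrix-GFP line, keeping cell layer and illumination history matched. An outer membrane line will check that the reporter is not setting the shape.

With so little evidence available, I cannot guess our error. I will add a plate of stained and mock-stained reporter seedlings, interleaved so that waiting times match. From identically segmented GFP images, I will average seedling medians and calculate 100 × (stained / mock − 1), resampling seedlings for the interval. If that interval allows a shift big enough to change our scoring, we reduce dose and incubation and try again.

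The existing plates can still flag compounds with dramatic effects relative to stained controls. I will remeasure those hits in reporter plants.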